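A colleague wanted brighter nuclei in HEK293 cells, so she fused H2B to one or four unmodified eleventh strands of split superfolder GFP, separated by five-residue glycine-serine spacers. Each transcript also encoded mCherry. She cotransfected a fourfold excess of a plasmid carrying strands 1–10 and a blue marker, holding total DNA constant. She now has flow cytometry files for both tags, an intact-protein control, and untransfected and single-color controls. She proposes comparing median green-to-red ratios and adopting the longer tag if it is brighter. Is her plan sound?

These signals arise when a large fragment binds an eleventh strand and the completed barrel matures its chromophore. Repeating the strand lets one histone carry several fluorophores, provided that the copies remain accessible. The red signal tracks how much of the tagged construct each cell expresses.

Accessibility becomes a concern with native mNeonGreen3A repeats, which gain little over a single copy, probably because their hydrophobic residues associate. Those call for trimming each repeat's tail and screening modified arrays. Her strand, however, comes from superfolder GFP, whose native repeats work well with these spacers. She has no reason to redesign it and should proceed as planned.

1. Gate on single cells, and use the untransfected and single-color controls to correct background and spillover.

2. Select cells positive for the blue marker, with enough red signal to give a meaningful ratio. Apply the same gates to every sample. Her plasmid ratio already favors excess large fragment, and H2B provides the folded partner that an array needs.

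3. Divide green by red in each cell and take the median. Call this B(1) for the single tag and B(4) for the array.

4. Calculate the gain as B(4)/B(1). She should expect roughly two- to threefold, so falling short of fourfold is no sign of failure.

5. Compare both B values with that of the intact protein. This shows how bright the label really is and guards against a weak single tag making the gain look generous.

6. Confirm that the emission spectrum is unchanged, and examine strongly expressing cells under a microscope for normal chromatin labeling without aggregates.

If the four-copy fusion is brighter and passes those routine checks, she should adopt it with its strands exactly as they are.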